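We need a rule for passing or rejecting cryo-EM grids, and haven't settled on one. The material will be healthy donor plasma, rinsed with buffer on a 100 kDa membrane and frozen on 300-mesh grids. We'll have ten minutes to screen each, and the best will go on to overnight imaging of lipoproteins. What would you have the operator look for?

You are picking a quality marker for a specimen viewed through its full thickness. The commonest particle is the tempting choice, but overlapping small solutes produce a texture in which size matters more to visibility than numbers do.

Here that means LDL disappearing into protein. An operator told to find it would discard good grids and keep remaking them.

Rinsing on a 100 kDa membrane leaves enough protein to obscure LDL, so treat graininess as normal. Pass a grid if it has thin vitreous ice and discernible VLDL, meaning filled spheres of about 30–80 nm with no bilayer. Note 18–25 nm objects as putative LDL, and require neither them nor the occasional small vesicle. Take the minimum VLDL frequency from pilot counts. If you later adopt a 35 nm size exclusion column, expect a clear background, but still don't demand LDL, which the column depletes.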